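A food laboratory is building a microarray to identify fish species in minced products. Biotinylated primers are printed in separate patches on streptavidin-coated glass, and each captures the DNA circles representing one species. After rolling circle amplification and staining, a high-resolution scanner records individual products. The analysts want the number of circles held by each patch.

1. What is the usual approach, and why does it fail?

Analysts amplify in plain phi29 buffer and count spots. On this surface, products flatten into faint, uneven shapes with several peaks, so they get overlooked or counted repeatedly.

2. What should change?

The array should be amplified in 15% PEG 4000, which means 30 µl of 50% stock per 100 µl. Roughly one bright, round spot then marks each captured circle.

3. Would compaction oligonucleotides do instead?

No. They yield far fewer spots, so the patches would remain undercounted.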